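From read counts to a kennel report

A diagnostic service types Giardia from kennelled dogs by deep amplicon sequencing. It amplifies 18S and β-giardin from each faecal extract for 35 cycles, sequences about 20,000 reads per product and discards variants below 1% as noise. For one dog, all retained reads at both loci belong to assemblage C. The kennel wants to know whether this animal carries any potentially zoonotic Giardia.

Reads count PCR products, so begin with amplification. Let R₀ be the starting ratio of B to C templates, and let b and c be their multiplication factors per cycle. Ignoring the plateau, the ratio after n cycles is

R = R₀ × (b/c)ⁿ.

Suppose, purely for illustration, that R₀ = 1, b = 1.5 and c = 1.9. After 35 cycles, R is about 1/4,000. Half the starting DNA supplies roughly five reads, which the filter removes. Deeper sequencing leaves that proportion unchanged.

A second locus helps only if its own b/c lets B through. Because 18S and β-giardin assays can both disfavour B, pure C and a mixture can produce identical reports. This dog's status is therefore undetermined.

It follows that the service needs an assay with different preferences, such as glutamate dehydrogenase or assemblage-specific PCR. The true factors depend on the primers and are poorly known, so it should verify recovery of minority A and B from defined mixtures. Reliable detection in any assay then establishes carriage. "None detected" requires successful tests covering both, and a failed reaction changes nothing.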